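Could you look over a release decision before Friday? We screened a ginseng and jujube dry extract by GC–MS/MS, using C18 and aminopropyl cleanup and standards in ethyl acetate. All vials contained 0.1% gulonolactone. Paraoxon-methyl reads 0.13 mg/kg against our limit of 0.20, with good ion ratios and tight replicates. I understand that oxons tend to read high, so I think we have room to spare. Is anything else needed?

Please hold the lot. Under conditions like yours, paraoxon-methyl and fenchlorphos oxon can read about half their true level while ion ratios and precision pass. Provisionally doubled, your result is 0.26 mg/kg, a possible exceedance. That factor rests on one matrix in one laboratory, so do not report it.

Having gulonolactone in every vial is no safeguard, because together with matrix it may cause the suppression, even as it helps other pesticides.

1. Prepare solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels bracketing 0.20 mg/kg. Run triplicates with and without gulonolactone, and subtract unspiked responses.
2. Locate any loss. Low B/A implicates calibration or protectant, while low C/B implicates preparation.
3. Require C/A of 70–120% with an RSD of at most 20%.
4. If the signal is suppressed, try injecting without protectant, matrix-matched calibration or standard addition. Confirm the fix with an independent spike at 0.20 mg/kg, then requantify the lot.

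If you change the protectant, revalidate the whole panel, since profenofos and deltamethrin may need it.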